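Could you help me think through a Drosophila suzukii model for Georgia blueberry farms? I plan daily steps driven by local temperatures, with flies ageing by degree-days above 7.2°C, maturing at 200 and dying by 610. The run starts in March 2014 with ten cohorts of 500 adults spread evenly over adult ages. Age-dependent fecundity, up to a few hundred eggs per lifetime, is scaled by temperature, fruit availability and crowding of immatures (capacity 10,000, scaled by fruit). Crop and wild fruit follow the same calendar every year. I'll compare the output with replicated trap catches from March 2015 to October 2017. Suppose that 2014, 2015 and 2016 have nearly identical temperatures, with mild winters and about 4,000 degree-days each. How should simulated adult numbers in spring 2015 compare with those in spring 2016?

Let's follow our 5,000 starting adults and see whether anything about them can survive to spring 2015. They are already at least 200 degree-days old, so all are dead within another 410, during spring 2014. Only their eggs carry on. Those either die as immatures or mature 200 degree-days later and lay in turn. With a generation taking roughly 300 to 400 degree-days, we get about ten or more generations a year.

Our first worry is that spring 2015 might still reflect the arbitrary starting number, while spring 2016 has had another year to settle. That would need slow growth or weak crowding. But we start with half as many adults as the maximum immature capacity, each female able to lay up to hundreds of eggs. Even at a small fraction of that fecundity, we reach the fruit-set ceiling within a few generations. Extra potential eggs are then never laid, which erases the starting number well before autumn.

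Could the starting ages persist as waves of cohorts, since crowding acts with a delay? They would have to last a whole year to matter. We have spread the founders across adult ages, laying extends over some 400 degree-days, and the same fruit calendar drives each season. Any leftover ripple should be small beside the seasonal swing.

Now we take the autumn population into winter. Ageing slows, laying falls with temperature and fruit, and flies passing 610 degree-days drop out. A mild winter can make that bottleneck severe because ageing continues, but both springs follow an equivalent bottleneck, entered from nearly the same autumn population.

So we should expect nearly the same adult numbers and timing in spring 2015 and spring 2016, with small differences from daily weather. The year before March 2015 is an adequate run-in, and we can compare with the traps from then as planned.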